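A fly neurobiologist would naturally assume that failing nerves get shorter. Yet in ageing mutants that fly poorly, branches on the flight muscles often persist or lengthen while losing their synaptic proteins. The standard stain shows only membrane, so the decline goes unnoticed until those proteins are stained too. More generally, any feature that outlasts the property we care about will make things seem healthier than they are.

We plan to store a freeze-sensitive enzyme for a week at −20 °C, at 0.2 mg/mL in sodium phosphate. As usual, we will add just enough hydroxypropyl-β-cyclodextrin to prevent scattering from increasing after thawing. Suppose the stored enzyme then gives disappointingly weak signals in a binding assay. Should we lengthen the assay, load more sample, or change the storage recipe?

Begin with what the recipe's acceptance test can actually see.

- Branch length corresponds to the unchanging scattering signal, since both can look well despite damage.
- Intact synapses correspond to soluble enzyme, which is what matters.
- Branches stripped of synapses correspond to aggregates that form before recording and grow no further.

We would probably be overestimating our usable enzyme, and might blame the assay for a loss in the freezer.

Examine storage first, because a flat trace is no proof of rescue. The analogy cannot supply a dose. Submillimolar cyclodextrin helps some proteins, whereas a sensitive enzyme can precipitate almost entirely at a trace-flattening 1 mM and require 75 mM for full protection. Freeze cyclodextrin and sorbitol series spanning 0.1–100 mM, then thaw and ultracentrifuge. Calculate the precipitated fraction as 1 − A/A₀, using supernatant absorbance A and never-frozen absorbance A₀. Repeat the binding assay with a recipe that brings this fraction to zero.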